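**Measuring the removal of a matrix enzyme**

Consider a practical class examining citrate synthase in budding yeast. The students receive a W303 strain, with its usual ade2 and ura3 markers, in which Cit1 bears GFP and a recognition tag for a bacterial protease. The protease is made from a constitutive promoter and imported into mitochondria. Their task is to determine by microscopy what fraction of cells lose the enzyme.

The answer depends chiefly on how the cells are grown. Yeast are conventionally imaged during exponential growth, often with extra adenine to reduce pigment. Both habits cause false negatives here. Mesoplasma florum Lon visibly clears its targets from ade2 mitochondria only as adenine is exhausted and division slows, even with the ADH1 promoter.

A suitable medium therefore supplies only 19 mg/L adenine. Its other ingredients are glucose (2%), yeast nitrogen base without amino acids (0.67%), leucine (380 mg/L), uracil and the other standard amino acids (76 mg/L each), and para-aminobenzoic acid (7.6 mg/L). Fresh colonies are shaken in 5 mL in 50 mL tubes at 30°C and 180 rpm, then examined after 16–18 uninterrupted hours. A morning's growth is too short, since degradation takes around five and a half hours to begin from OD600 0.2.

Students count dim cells in the reddened cultures against parallel controls lacking either protease or tag. The requirement remains unexplained and is untested in adenine prototrophs, so new backgrounds call for a comparison of high and low adenine.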